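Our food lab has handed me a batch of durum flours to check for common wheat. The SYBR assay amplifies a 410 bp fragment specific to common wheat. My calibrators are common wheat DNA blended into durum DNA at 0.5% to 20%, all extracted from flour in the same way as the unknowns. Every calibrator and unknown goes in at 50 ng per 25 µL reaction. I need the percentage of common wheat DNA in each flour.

The usual approach is to read unknowns off a standard curve, and its weakness is that a good-looking line can hide unequal efficiencies between calibrators and samples. With long SYBR amplicons, that can happen when standards are diluted until they contain hardly any DNA. They lag, and DNA-rich samples read high. In that case I would add about 0.05 ng/µL of non-target DNA to the master mix and compare efficiencies from individual curves.

My series changes only the proportion of target, though. Even the lowest calibrator contains 50 ng in 25 µL, or 2 ng/µL, exactly like the unknowns. There are no DNA-poor calibrators or samples on this plate, so I have no reason to add carrier.

I will go ahead as usual, running triplicates and fitting Cq against log10 of the common wheat percentage. Each unknown is then 10^((Cq − intercept)/slope) percent. I will make the normal checks of blanks, melt peaks and inhibition, and report values that fall within the calibrated range.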